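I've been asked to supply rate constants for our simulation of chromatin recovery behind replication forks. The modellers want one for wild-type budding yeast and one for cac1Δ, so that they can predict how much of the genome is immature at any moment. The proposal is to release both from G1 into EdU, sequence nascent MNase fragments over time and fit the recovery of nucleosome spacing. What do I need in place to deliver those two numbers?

The fit will attribute any difference to CAF-1, so I need both strains to replicate as they would without a label. Matching their doses doesn't ensure that. EdU that is fine for wild type may set off the checkpoint in cac1Δ and seriously disrupt its S phase. My constant could then describe stressed cells, and every prediction would inherit the error. With only qualitative evidence on the effect, I have no correction factor to apply afterwards.

I'll therefore start by splitting each arrested strain and releasing half with the proposed EdU dose and half without. I need flow cytometry of DNA content throughout, plus a Rad53 phosphorylation blot if we have the antibody. Unlabelled cac1Δ should run close to wild type. If both mutant halves are equally slow, I'll look into the strain or my synchronization.

I should also have the isotope route ready. I'd grow both strains at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, apply alpha factor for 90 minutes in heavy medium and 60 in light, and release into light medium at 23°C. Timed samples would go through formaldehyde fixation, MNase digestion and DNA purification. The gradients need 1.4 g of CsCl per gram of buffer, with 50 hours at 65,000 rpm, 18 at 50,000 and 3.5 at 28,000.

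I'd then fit the spacing difference between replicated heavy-light and unreplicated heavy-heavy DNA within each digest, checking it against dinucleosome lengths. I need to resolve a widening of around 5 bp in the mutant in mid S phase, most of which later disappears. Enrichment would be about a third of EdU's, and I'd start the fitted curve after the youngest chromatin, which isotopes miss.

If EdU disturbs neither strain, I'll fit EdU data. If it disturbs either, I'll test one reduced exposure, and if that fails too, both constants will come from isotopes.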